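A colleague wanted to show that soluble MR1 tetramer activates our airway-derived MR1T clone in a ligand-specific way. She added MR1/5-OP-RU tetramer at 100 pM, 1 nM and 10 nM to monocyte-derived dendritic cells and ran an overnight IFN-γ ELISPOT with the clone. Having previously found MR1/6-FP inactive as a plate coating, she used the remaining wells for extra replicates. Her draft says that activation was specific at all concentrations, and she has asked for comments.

The claim needs a control that this plate lacks. A coating reveals only direct recognition, and MR1/6-FP that passes that test can still activate a clone when dendritic cells receive enough of it. Her highest doses are therefore the least secure. The effect has no established cause and is known from a single clone, so she needs to measure it with ours.

She should repeat the assay with both tetramers at identical concentrations, starting well beneath 0.1 pM and ending at 10 nM, always with dendritic cells. Wells with both cell types and no reagent supply the background. The 6-FP counts deserve their own curve, which may lift at the far end.

Her present doses probably all saturate, since the agonist's midpoint with these cells is usually around 1 pM or somewhat less. She should base her claim on a clearly active, unsaturated dose where 6-FP adds nothing to background. Any lift calls for plate-bound retesting, wells without dendritic cells, and anti-MR1 versus isotype antibody across doses. It would not by itself show that 6-FP is an agonist.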